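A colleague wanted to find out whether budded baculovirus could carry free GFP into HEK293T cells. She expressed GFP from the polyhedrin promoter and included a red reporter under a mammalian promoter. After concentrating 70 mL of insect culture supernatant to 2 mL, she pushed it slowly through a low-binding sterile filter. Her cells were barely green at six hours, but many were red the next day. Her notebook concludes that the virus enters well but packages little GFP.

That conclusion is premature, because the GFP may have been present until the last step. Passing a concentrate through a filter can remove much of its ability to deliver protein while leaving gene delivery nearly intact. Neither slow pressure nor a low-binding membrane can be assumed to protect it.

She should repeat the preparation in a different order. After clarifying for 10 minutes at 4,000 × g, she should filter the still-dilute medium through 0.45 µm PVDF, then pellet it in sterile tubes for 90 minutes at 80,000 × g. The pellets go gently into a total of 2 mL of ice-cold sterile PBS, with no further filtration. Aseptic handling and a contamination culture take its place.

To learn what happened, she can filter one spare aliquot, titre both portions and apply equal, non-saturating transducing units per cell. If that aliquot gives less green at six hours but the same red at 24 hours, the filter cost her cargo. She can test packaging itself by checking whether GFP travels with virions on a 20–60% sucrose gradient.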